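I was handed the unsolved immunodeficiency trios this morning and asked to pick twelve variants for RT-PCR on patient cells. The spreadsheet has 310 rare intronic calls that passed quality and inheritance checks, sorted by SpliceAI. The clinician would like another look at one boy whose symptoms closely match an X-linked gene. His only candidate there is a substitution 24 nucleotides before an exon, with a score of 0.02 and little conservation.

Twenty-four nucleotides upstream of an acceptor is just where I would expect a branchpoint. His 0.02 therefore tells me little. A broken branchpoint can score all the way down to zero, so relaxing the threshold won't solve this. I need to search all 310 calls by position, with no SpliceAI requirement.

I'll run BPHunter and keep scores of at least 3 out of 10. Alternatively, I can intersect with sites mapped 3–100 nucleotides before acceptors, pooling predicted and experimental maps because experiments leave many sites out. Without maps I'd have to scan for the consensus at 15–40 nucleotides, which is unvalidated.

I want substitutions and deletions that hit the branchpoint or either of the two preceding bases. That means minding the transcribed strand and checking every deleted base.

Loss of the entire motif and changes at the branchpoint or −2 go on top, with pyrimidine swaps at −2 slightly lower. If his variant hits the intron's only branchpoint, it becomes a strong candidate. Next best are the two sites closest to the acceptor where there are no more than three. A full or relaxed consensus match, several sources and low population variation all help. Poor conservation costs him nothing, since working branchpoints often show it.

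Then I need another pass for new acceptor dinucleotides between branchpoint and natural acceptor, including feeble ones. Overlap alone won't find them.

Both groups get some of the twelve slots, depending on segregation and clinical fit, and general predictions get the rest. I must warn everyone that sorting the final sheet by SpliceAI would undo the work.

Before ordering primers, I'll check that published variants of both kinds survive my pipeline. The assays must detect skipped exons and long or complete intron retention. Many will be negative, and a positive won't by itself diagnose him. Insertions and distal or newly formed branchpoints remain blind spots.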